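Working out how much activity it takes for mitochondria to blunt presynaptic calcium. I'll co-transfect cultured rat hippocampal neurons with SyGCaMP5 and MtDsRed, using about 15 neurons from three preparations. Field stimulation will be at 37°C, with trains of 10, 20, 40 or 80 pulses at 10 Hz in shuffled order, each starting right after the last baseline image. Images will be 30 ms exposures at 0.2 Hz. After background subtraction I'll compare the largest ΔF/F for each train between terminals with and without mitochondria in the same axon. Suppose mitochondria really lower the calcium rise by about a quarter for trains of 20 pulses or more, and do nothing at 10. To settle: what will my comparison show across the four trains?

Let's suppose we get the wrong threshold despite shuffled trains and matched axons. Neither control checks whether we caught the peak, so we draw the timeline. At 0.2 Hz, frames arrive 5 and 10 seconds after the last baseline image, while our trains last 1, 2, 4 and 8 seconds.

The first frame therefore comes 4 seconds after the 10-pulse train, 3 seconds after the 20 and 1 second after the 40. Only the 80-pulse train is imaged during stimulation, at about pulse 50.

Could the signal linger long enough? At 37°C, we expect SyGCaMP5 to decay with a time constant of roughly half a second to a second. That leaves about 5% or less of the 20-pulse peak and roughly 15 to 35% of the 40-pulse peak. The quarter difference needn't survive in those tails, where noise and calcium clearance dominate.

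We'll most likely see little response and no reliable difference at 10 or 20 pulses, a weakened, variable difference at 40, and roughly the true quarter reduction at 80. We would wrongly place the threshold at 40 to 80 pulses. We should instead image at about 10 Hz through each train and its decay, which our 30 ms exposures allow.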